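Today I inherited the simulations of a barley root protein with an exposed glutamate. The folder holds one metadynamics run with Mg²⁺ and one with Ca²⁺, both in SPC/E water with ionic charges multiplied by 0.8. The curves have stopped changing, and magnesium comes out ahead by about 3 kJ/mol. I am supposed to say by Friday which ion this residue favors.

I can't credit the glutamate yet. Sharing 0.8 can leave Mg²⁺ about right while underbinding Ca²⁺ by enough to explain this whole gap, and longer runs won't cure that. I'll first simulate each ion with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner too and keeping each box neutral. Once each standard binding free energy is tuned into its experimental range, I'll rerun the protein. Since 0.85 hasn't been validated on protein affinities, I'll claim only a preference clearly larger than acetate's.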